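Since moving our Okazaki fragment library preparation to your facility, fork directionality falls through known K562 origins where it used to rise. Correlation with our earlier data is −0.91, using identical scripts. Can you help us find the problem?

The most likely cause is that our preparation reads the opposite strand from your earlier one, reversing the sign of fork directionality. A correlation of −0.91 means the replication pattern is well preserved, so you are unlikely to need new libraries or sequencing.

Depending on adapter design, read 1 can represent either the Okazaki fragment or its complement, and identical scripts will then give opposite results. We should check whether either preparation used IDT xGen UDI-UMI adapters, which can read the complementary strand in SCAR-seq and might do so here. Adapter geometry alone can mislead, so let your known origins decide the sign. The next possibility is that read 1 and read 2 were exchanged during file preparation or in a pipeline sample sheet. Finally, if you started from our BAMs or strand coverage files, we may have selected the other mate or labelled the strands differently.

The quickest way to separate these is to run a few million raw reads from one old and one new library through the same alignment, using only read 1, and average the strand counts around your K562 origins. Reads matching the Okazaki fragments should map mainly to the plus strand left of an origin and the minus strand to its right. If the libraries now agree, the reversal arose downstream, and the tracks need regenerating. If they remain opposite, check that the original Illumina headers in the R1 file identify read 1. Exchanged files just need reassigning, while correct headers point to library chemistry.

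Please send us your previous protocol, adapter design and one old FASTQ pair, and we will compare them with our workflow. If the old records are incomplete, preparing a retained sample by both methods would settle it.

Once the orientation is confirmed, swap the Watson and Crick assignments for the new libraries, or multiply their directionality values by −1. The correlation will become +0.91, which is good agreement across preparations. Rerun any initiation and termination zone calls, because those will have been exchanged too, along with leading and lagging assignments. Record orientation as a per-library setting so that nobody flips the older data or applies the correction twice.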